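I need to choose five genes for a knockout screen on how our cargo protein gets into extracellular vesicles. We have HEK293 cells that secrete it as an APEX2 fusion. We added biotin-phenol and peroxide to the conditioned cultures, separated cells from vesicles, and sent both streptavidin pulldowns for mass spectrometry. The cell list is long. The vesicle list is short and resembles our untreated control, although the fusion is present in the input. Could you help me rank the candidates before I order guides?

Hold the order, because your vesicle list is probably background. Labelling whole cultures can tag the cells and miss the secreted vesicles, even those carrying APEX2, perhaps because they are so dilute. Neither later enrichment nor careful ranking recovers tags that were never attached. You need a new list from vesicles that were pelleted before the reaction.

Start with medium containing vesicle-depleted serum, conditioned for roughly 48 hours. Move it off the cells while it is still free of reagents, and label the monolayers independently. Remove debris at 300 × g for 10 minutes and 2,000 × g for 20 minutes. If your cargo might travel in larger vesicles, leave out a 10,000 × g step. Ultrafilter to around one tenth of the volume and pellet by polymer precipitation.

Keep that pellet unlysed and in place. Incubate it under 500 µM biotin-phenol for 30 minutes, and pulse with 1 mM H2O2 for one minute. Quench and rinse in 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then extract with quencher-supplemented RIPA.

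Before booking the spectrometer, probe about 25 µg with streptavidin-HRP alongside a pellet that received no peroxide. Insist on a clear difference, as the approach has only narrow, qualitative support and your fusion may behave differently. The fusion, Alix and CD81 should be present and calnexin absent. A weak fusion band calls for checking pellet losses and starting with more medium.

Next, bind the lysate to streptavidin beads and verify that the signal ends up mainly in the eluate, with little flowing through. Take an unlabelled pellet through identical capture and analysis to reveal contaminants precipitated by the polymer.

Choose your five genes from proteins reproducibly enriched over that control. Tagging reaches about 20 nm, a good part of a small vesicle, so enrichment suggests shared packaging without establishing contact. Your knockouts can then test whether those proteins matter for loading.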